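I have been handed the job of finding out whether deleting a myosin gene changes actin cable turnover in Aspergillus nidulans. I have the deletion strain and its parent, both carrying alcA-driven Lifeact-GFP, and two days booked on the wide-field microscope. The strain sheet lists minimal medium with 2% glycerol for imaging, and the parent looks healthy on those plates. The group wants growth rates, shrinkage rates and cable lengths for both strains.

My main concern is how much Lifeact these cells will make. I think of glycerol as the gentle setting for alcA, but it already gives enough Lifeact to stabilize cables. They would elongate about six times too slowly and reach three times their proper length, which could bury any effect of the deletion. Healthy plates cannot reassure me, since colony size stays normal.

I can get below the glycerol level by combining the inducer with a little repressor, so this is my plan.

1. I will grow both strains overnight at 28°C in minimal medium with 2% threonine plus 0.01% glucose, and leave them in it for imaging.
2. I will measure the glucose carefully. At 0.1% I would see almost nothing, and with none I would get swollen tips, extra branches and stable meshes.
3. I will try a few concentrations near 0.01% in my own chambers and pick the dimmest that lets me follow cables. Each strain needs checking, especially if copy numbers differ. Inoculum, volume and growth time must stay fixed because the cells consume glucose.
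4. I will take frames every 100–200 ms for 30–60 s. Using only cables that remain in focus, I will divide length change by time, keep growth and shrinkage apart, and note the length just before disassembly.
5. I will look for normal tips in the parent, with cables of 2–5 µm and rates around 0.4–0.6 µm/s. Long tangles or rates near 0.1 µm/s mean I should nudge the glucose up.
6. If I can get an alcA GFP-tropomyosin strain, I will run it in 2% glycerol, since the mixture leaves its cables too faint. It must be a separate strain, because two markers in one cell would agree about the same stabilized cables.

The evidence behind this medium is slim, and cables may remain somewhat long and slow. I will judge that against the reference before trusting a small difference.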